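Dear colleague,

An early sign of success promises too much whenever more steps must follow it. Consider LOVTRAP, which releases a protein from mitochondria under blue light. Its sensor recovers quickly in the dark, but recapture also needs an accessible anchor. Probably partly because anchors aggregate, the protein may remain free long after the sensor is ready.

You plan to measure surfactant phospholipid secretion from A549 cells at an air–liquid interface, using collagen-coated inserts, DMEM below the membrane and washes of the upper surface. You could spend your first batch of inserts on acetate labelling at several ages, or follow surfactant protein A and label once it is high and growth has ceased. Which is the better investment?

Watching that protein is like watching the sensor, while lipid reaching the wash is the equivalent of recapture. The second route could certify inserts whose output is already waning.

Submerged, unpassaged A549 cultures in DMEM do just that. Their secretion per unit protein tops out around day 7, and phosphatidylglycerol synthesis has all but stopped by day 25. Late arrest and resurgent surfactant protein A come with falling respiration and cell death.

An air interface may change this, so take the first route and find out. Give 0.5 µCi/mL carbon-14 acetate for 48 hours before days 4, 7, 10 and 21. Check spare inserts with annexin V and propidium iodide, and choose the healthy age that releases most labelled lipid per unit protein.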